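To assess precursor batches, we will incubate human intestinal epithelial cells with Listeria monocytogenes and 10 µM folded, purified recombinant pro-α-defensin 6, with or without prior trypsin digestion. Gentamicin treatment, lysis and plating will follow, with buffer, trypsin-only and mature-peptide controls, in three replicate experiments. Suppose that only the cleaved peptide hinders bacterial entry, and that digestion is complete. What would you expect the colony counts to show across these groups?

Let's follow a bacterium from the inoculum to the plate. It can stay in the medium, stick to a cell or enter one. Cleaved defensin 6 assembles into nets that entangle bacteria without appreciably killing them, so more remain outside. Washing removes many of those, and gentamicin kills the rest. Could the nets shelter some? They are open meshes, and gentamicin is small and soluble, so we expect little protection. Bacteria already inside survive, multiply for a similar time in each group, and are released by lysis. Since the nets stayed outside, clumping should hardly affect the final plating.

We could also lose an internalised bacterium if its host cell detaches or becomes leaky to gentamicin. To mimic a severalfold drop in entry, the peptide would have to damage most of the infected cells. Defensin 6 has very little membrane-lytic activity, and its precursor carries an acidic pro region, so that is unlikely at 10 µM over a short infection. A look at the monolayers before lysis would reveal gross loss.

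Then we follow the trypsin, which travels with the digest. If enough remains active, it could loosen cells or clip the surface proteins needed for entry. The small amount used for a digest, diluted into calcium-containing medium, should do little, and our trypsin-only wells measure that contribution. As for the peptide, complete digestion gives about 10 µM of the protease-resistant mature form, matching the positive control if that is dosed equally.

So we expect high, similar counts for buffer, trypsin alone and undigested precursor. Digested precursor and mature peptide should both give clearly lower counts, close to each other, plausibly by severalfold although the premise does not fix the size. A good batch will be inactive before digestion and match the mature peptide afterwards.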